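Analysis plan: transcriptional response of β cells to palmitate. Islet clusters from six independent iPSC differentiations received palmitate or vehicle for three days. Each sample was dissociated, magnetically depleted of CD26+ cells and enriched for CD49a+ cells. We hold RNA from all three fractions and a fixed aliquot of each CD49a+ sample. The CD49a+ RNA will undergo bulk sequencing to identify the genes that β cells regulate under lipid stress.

Before interpreting expression, we will co-stain each aliquot for insulin and somatostatin, with DAPI. δ cells can accompany β cells through this sort, perhaps making up a sixth of the product. Pairing insulin with glucagon, NKX6.1 or SLC18A1 would leave them unidentified and their transcripts credited to β cells. Evidence is mixed across laboratories, so each preparation needs its own measurement.

We will plate sparsely and score 500 cells as insulin-only, somatostatin-only, double-positive or double-negative. Dividing by all DAPI+ cells gives estimated β purity from the first class and δ carryover from the second. Double-positive cells will be listed as polyhormonal.

We will also measure INS, GCG and SST by qPCR in all three fractions. An SST peak in the CD49a+ fraction would support co-purification.

If carryover is substantial, samples will be described as β-enriched with δ cells. We will compare δ fractions between treatments and include them as a covariate if replication permits, since a shift could mimic regulation of SST or HHEX. Products of key genes will be co-stained with each hormone before assignment to β cells.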